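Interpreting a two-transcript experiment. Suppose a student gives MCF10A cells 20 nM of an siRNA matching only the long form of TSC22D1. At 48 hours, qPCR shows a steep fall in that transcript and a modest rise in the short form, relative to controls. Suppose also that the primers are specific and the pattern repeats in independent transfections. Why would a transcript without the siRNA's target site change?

Unmatched TSC22D1 isoforms can reproducibly rise or fall in these cells, usually less than the target does. The reason is unknown. The cells might be compensating, or the siRNA might act off target on the gene's regulators. Repeating one siRNA cannot distinguish these possibilities.

Measure all expressed isoforms after each of at least two separate siRNAs. Matching shifts suggest a response to target loss, so try rescue or depletion without RNAi. Differing shifts suggest off-target action, so start with a lower dose, further siRNAs or seed-matched controls. Meanwhile, report a skewed ratio and assign no phenotype to the long form alone.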